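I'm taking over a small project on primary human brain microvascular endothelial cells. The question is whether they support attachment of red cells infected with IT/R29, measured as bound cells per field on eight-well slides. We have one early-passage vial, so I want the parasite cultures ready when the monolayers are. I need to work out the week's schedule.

Above all, I must have rings ready the evening before counting. This line rosettes, and on immortalized HBEC-5i the routine hour with trophozoites makes it look like a nonbinder. Started as rings, it does attach to primary brain cells, though less than to lung cells, so I expect modest numbers.

Once confluence passes 70%, I'll load 500 µl per well of unpurified rings (5% parasitemia, 1% hematocrit) for a motionless night at 37°C and 5% CO₂. The recipe uses supplemented DMEM-F12 plus 10% fetal bovine serum, so I'll check that my cells tolerate it.

Next morning I'll remove the chambers, set the slide face down on tube lids in a 90-mm dish with 10 ml of warm, bicarbonate-free RPMI at pH 7.2, wait 30 minutes and score ten fields.

Experience with this is mixed across labs, so I'll also run static one-hour trophozoites with that medium and wash, and adherent and nonadherent controls throughout. If only the adherent control binds, I'll examine the wash first. If rings clearly outperform trophozoites, the remaining cells go to overnight assays.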